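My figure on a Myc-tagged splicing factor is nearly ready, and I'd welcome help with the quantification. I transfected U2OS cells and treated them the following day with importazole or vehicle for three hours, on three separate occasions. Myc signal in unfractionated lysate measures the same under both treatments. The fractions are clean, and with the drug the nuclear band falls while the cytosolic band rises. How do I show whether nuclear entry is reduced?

A straightforward comparison will do. In some systems, though not all, importazole reduces how much transfected protein cells contain, which makes nuclear loss look like a larger transport defect than it is. The check is whole lysate, and yours is unchanged, so your bands reflect redistribution.

Plot nuclear Myc over lamin and cytosolic Myc over GAPDH, pairing drug with vehicle for each repeat. Report the nuclear fall and cytosolic rise as evidence of reduced import. Include the lysate lanes, and run them again if you change construct, cells or timing.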